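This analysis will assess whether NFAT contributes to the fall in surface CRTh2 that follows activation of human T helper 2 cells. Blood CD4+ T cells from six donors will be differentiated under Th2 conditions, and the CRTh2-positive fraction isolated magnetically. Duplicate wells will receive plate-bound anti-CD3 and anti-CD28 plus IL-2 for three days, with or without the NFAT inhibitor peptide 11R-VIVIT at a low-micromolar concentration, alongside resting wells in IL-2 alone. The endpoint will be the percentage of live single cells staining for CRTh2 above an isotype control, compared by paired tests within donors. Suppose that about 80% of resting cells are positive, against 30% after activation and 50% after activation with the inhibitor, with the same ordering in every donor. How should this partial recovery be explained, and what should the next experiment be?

If your conclusion turned out wrong despite clean controls, I would look first at the peptide addition. Neither resting wells nor the isotype control separates NFAT inhibition from the effects of eleven arginines. The carrier would have to keep an extra 20% of cells positive in every donor, by disturbing trafficking or weakening activation. Polyarginine can do such things, but membrane damage is mainly a concern at higher concentrations, dead cells are gated out, and induced endocytosis would more likely lower surface receptor. At a low-micromolar dose, I think this is an unlikely explanation for the whole effect.

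The other unseen step is whether inhibition lasts. The peptide can be degraded during three days in culture, while plate-bound antibodies keep stimulating. Incomplete blockade is quite likely and could account for much of the remaining loss. It would understate NFAT's role, so it limits only how you interpret the remainder.

Your percentage also reflects which cells multiply. If the inhibitor restrains the strongest responders, positive cells become relatively more common. That would still be NFAT dependence, but it could be indirect.

I would read the result as evidence that NFAT contributes to the activation-induced fall in CRTh2, with the inhibitor preventing 20 of the 50 percentage points lost, or about 40%. The rest could reflect residual NFAT activity or other pathways, so you cannot call it 60% NFAT-independent. Next, titrate and replenish 11R-VIVIT alongside the inactive 11R-VEET peptide, with cyclosporin A or tacrolimus as an independent comparison. Confirm blockade using NFAT nuclear localisation or IL2 transcript, and measure surface CRTh2 and its mRNA at about 24 and 72 hours, with a division dye. Fuller rescue with stronger blockade would indicate that inhibition was incomplete, whereas a plateau despite full blockade would point to a second pathway.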